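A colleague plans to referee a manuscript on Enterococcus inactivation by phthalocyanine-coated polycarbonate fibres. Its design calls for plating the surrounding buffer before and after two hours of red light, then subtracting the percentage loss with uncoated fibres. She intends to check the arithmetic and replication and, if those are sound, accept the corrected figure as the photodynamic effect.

That subtraction assumes both fibres share a background. Roughened acrylic shows how this can fail: bare, it roughly halves suspended E. coli in darkness, yet coated with ZnF16Pc it scarcely changes the count. My own view is that the coating hinders attachment. A similar gap here would wrongly remove some 50 percentage points. She should request triplicate lit and dark runs of both fibres, expressed as log reductions, with any light-only effect excluded. If the dark losses disagree, she should require the coated dark baseline, with the uncoated loss tabulated separately, before recommending acceptance.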